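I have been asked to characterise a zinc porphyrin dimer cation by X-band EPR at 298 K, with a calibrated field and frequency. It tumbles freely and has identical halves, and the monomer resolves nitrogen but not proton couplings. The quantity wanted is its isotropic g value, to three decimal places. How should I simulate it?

Borrowing the monomer's width would impose an assumption, and fitted quantities can inherit an assumption's error. Movement models that assume Gaussian scatter, for instance, turn outlying frames into false behavioural switches. Here, hopping averages the hidden protons, so a borrowed width would probably inflate a fitted hopping rate.

But the error needs a route into my answer, and I only want g. That comes from the spectrum's centre. Proton narrowing and exchange broadening may both occur, but they act symmetrically about that centre and leave it in place.

I'll use the ordinary simulation, with eight nitrogens at half the monomer coupling and the monomer's width, fit g, and report it.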